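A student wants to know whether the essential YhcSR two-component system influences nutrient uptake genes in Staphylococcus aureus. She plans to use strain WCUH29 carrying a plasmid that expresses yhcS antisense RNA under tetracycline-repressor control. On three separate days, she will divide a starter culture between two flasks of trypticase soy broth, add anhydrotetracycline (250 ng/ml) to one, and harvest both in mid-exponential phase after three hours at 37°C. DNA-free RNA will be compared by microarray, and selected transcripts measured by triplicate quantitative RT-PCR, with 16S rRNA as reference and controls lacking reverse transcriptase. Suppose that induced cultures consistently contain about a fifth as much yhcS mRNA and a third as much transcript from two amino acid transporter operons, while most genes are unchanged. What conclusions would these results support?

Let's imagine that she links these transporters to YhcSR and later proves wrong, despite clean RNA and reproducible measurements. We would look back at the moment she split the culture, because one flask received both the knockdown and the inducer, and none of her controls separates the two.

Could anhydrotetracycline be responsible? It would have to lower two operons threefold while leaving most genes alone. It binds the repressor very tightly but is a poor ribosome inhibitor, and 250 ng/ml is an ordinary induction dose, below the levels at which its antibacterial effects usually become substantial. Appreciable drug stress should also leave a broader expression signature. We can't strictly exclude a selective effect, but it is a much less likely explanation than the fivefold fall in the intended target. An empty-vector strain given the same dose would be an easy confirmation.

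The other unseen step lies between losing YhcSR and losing the transcripts. Depleting an essential system can slow growth, and amino acid transporters respond to metabolic state. However, both cultures are harvested in exponential phase and most genes are unchanged, which argues against a wholesale growth-phase shift. The same observation, with agreement between array and PCR, makes a threefold distortion from the 16S reference unlikely. A narrower metabolic intermediate remains quite possible, but that would still be an influence of YhcSR, which is what she asked about.

We can conclude that induction lowers yhcS mRNA by about 80%, and that the results support YhcSR being needed, directly or indirectly, for normal expression of these two transporter operons under these conditions. They do not show that YhcR binds the promoters, that amino acid uptake falls, or that these operons explain why the system is essential. Those claims would need binding, uptake and rescue experiments, respectively.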